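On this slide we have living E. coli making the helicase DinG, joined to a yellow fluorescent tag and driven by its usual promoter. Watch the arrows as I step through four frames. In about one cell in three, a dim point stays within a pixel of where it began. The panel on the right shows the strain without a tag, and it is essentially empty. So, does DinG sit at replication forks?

Notice that the empty panel contains no fluorescent protein at all. It cannot show you what unbound tag looks like, and unbound tag can make motionless points at about this frequency, even at fork-like positions. Laboratories disagree here, so try it on your own microscope. Express the tag without DinG from the same promoter and translation signals, count it the same way, and credit only a repeatable excess. Then ask whether that excess goes away when cells are not replicating. Lastly, image replisome subunits whose copy numbers you know, because they set your detection limit.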